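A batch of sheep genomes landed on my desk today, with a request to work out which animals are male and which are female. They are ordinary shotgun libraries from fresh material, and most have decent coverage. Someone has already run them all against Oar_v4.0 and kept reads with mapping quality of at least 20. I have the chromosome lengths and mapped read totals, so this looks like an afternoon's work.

I should let this batch's own clusters set the cutoffs. With Oar_v4.0, relative X coverage lands around 0.74 in females and 0.42 in males even at good depth, so demanding the human 0.80 would strand normal females.

For each animal, I need X read density over each autosome's density, then the mean (Rx) and its error margin, 1.96 × SD/√26. If my plot shows two clumps, I'll try XX where Rx minus the margin exceeds 0.65 and XY where Rx plus the margin stays under 0.50. Anything else remains uncalled. Those numbers are tentative, so I'll ask for known-sex animals to check them.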